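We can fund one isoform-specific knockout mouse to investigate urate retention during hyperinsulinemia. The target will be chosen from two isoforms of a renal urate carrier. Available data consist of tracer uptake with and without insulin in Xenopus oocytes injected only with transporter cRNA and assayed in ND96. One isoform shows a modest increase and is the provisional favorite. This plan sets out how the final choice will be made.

The existing measurements will not decide the target. With signaling supplied by the oocyte's receptor, ND96's 2 mM K⁺ can obscure a severalfold response and favor a different isoform.

Selection will follow a new assay in which NaCl replaces KCl, giving 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES (pH 7.4). Provided transport needs no external K⁺, this medium will cover the 30-minute insulin pretreatment (50 nM to 1 μM) and the 60-minute uptake at 25°C. We will verify linearity and Akt phosphorylation and repeat ND96 concurrently, with vehicle and water-injected controls for each medium.

The decision table will list net basal uptake B, net stimulated uptake S, S/B and S − B. Potassium withdrawal can separate previously equal baselines, so a higher ratio with a similar increment will not justify preferring an isoform.

If both respond, both remain candidates. Rankings in this unphysiological medium may not hold in mice, and renal expression and confirmation in mammalian kidney cells will then determine the target.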